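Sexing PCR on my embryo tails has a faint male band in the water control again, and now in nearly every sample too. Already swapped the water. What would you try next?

My best bet is carryover of old male PCR product into a reagent, your pipettes or the setup area. A recurring band that has spread to nearly every sample fits that well. I'd replace everything at once, since primers are cheaper than a week of troubleshooting.

1. Discard the working primers, opened master mix and lysis reagents. Use an unopened mix and fresh primer dilutions, reordering if the stocks have been opened near PCR products.
2. Set up away from the gel area, with filter tips and pipettes that have never handled amplified DNA. Wipe the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, then rinse with water. Ethanol won't destroy DNA.
3. Before using more samples, run three water controls, a lysis buffer blank, and known male and female DNA from a clean source. Close the blanks before opening any DNA, and add the male last. Use about 30 cycles, because 35 to 40 can bring up trace contamination.
4. If only the lysis blank is positive, replace that buffer and the proteinase K, if used. If the waters remain positive, have a colleague run the assay at their bench with their own reagents, then try your primers there.
5. Once the controls are clean, retest a few old lysates. If presumed females still show the band, extract again from spare tissue.

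Check the size on a 2 to 3% gel too. A fuzzy band below about 100 bp that doesn't quite match the male control suggests primer dimer, which a hot start enzyme and less primer should reduce. Leave an empty lane beside the male control to exclude spillover.

If contamination persists, switch to a different Y target, such as Zfy instead of Sry, with an X or autosomal control. The old product won't amplify with those primers. Repeat the affected calls, and meanwhile use testis cords to sex mouse embryos from about E12.5.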